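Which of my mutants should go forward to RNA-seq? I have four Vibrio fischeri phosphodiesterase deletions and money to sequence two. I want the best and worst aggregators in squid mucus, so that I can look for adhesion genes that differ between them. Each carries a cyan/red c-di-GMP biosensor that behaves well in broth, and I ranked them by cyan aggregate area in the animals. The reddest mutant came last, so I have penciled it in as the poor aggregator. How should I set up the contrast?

**Best answer:** Confirm that ranking before paying for sequencing. Your reddest mutant expresses the most reporter, which may itself loosen its aggregates, so your worst aggregator could really be your best. Broth performance cannot exclude this.

Rank the strains again in separate squid using versions carrying only constitutive GFP, with doses and timing matched. Compare each strain's aggregate area, number and compactness across labels, reddest first. Wherever they differ, set aside both the sizes and the c-di-GMP readings from sensor animals. Evidence for this interference is limited, so let your comparison decide. Choose your sequencing pair from the GFP ranking.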